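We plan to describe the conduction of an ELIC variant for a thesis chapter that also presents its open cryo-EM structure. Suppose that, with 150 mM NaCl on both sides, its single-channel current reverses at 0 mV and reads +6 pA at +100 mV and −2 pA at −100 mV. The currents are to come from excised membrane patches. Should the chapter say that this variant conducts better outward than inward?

Start from what sets a current. Ions cross whatever conformations the protein occupies, giving a conductance g = I/(V − Vrev), where Vrev is the reversal potential. The ratio R = g(outward)/g(inward) therefore describes those conformations.

In a restrained simulation, the modeller chooses them. Holding ELIC5 at its cryo-EM coordinates leaves the numerator correct but divides the denominator by about four, so R comes out about four times too large. It follows that the remedy is to change the reference coordinates. One simulates for about 1 µs without voltage or backbone restraints, then restrains to snapshots that remain open. This restores the denominator and more than halves R, although the numerator overshoots.

Here, however, the currents come from membrane patches. The protein adopts its own conformations, and the cryo-EM model enters neither term, so there is no restraint error to remove.

The ordinary calculation applies. Outward conductance is 6 pA/100 mV = 60 pS, inward conductance is 2 pA/100 mV = 20 pS, and R = 3. Report threefold outward rectification as a property of the variant.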